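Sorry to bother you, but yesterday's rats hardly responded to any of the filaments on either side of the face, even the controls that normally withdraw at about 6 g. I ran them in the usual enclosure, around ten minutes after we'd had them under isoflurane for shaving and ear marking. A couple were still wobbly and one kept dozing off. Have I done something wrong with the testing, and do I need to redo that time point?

Yes, redo that time point. The rats were almost certainly still affected by the isoflurane. Wobbling, dozing and poor responses on both sides, even in controls, all point to sedation, so there's no reason to doubt your filament technique. Rats get back on their feet within minutes, but normal responsiveness takes longer.

Here is how I'd repeat it:

1. Check today that they are alert, walking normally and eating. Any rat that is still drowsy or unsteady needs the vet promptly, as the anaesthetic should have worn off by now.

2. Leave at least 24 hours after the anaesthetic, or 48 if the shaved skin looks irritated. If they also had an analgesic or sedative, allow for that to clear too.

3. Test at the usual time of day, after 15 to 20 minutes of settling in the enclosure. Apply filaments only when the rat is awake and calm, with all four paws down.

4. Have a colleague pick out two or three controls to check first, so you stay blinded. If they withdraw at around 6 g, go ahead with the whole cohort, including any that seemed normal yesterday.

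5. Keep yesterday's readings in your records, marked as excluded for residual anaesthesia, and note the actual day of the repeat. A delay of a day or two rarely matters in a study lasting weeks. If this was a narrow early time point, treat it as missing and report the repeat under its own day.

If the controls are alert but still unresponsive, check the filaments on a balance and make sure you're touching the same spot as before. Shaving can itself change how the stimulus feels, so if earlier readings were taken through fur, give them another day and see whether you need a new control reference.

In future, shave and ear mark a day or two ahead, or after testing, and keep that interval the same at every time point.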